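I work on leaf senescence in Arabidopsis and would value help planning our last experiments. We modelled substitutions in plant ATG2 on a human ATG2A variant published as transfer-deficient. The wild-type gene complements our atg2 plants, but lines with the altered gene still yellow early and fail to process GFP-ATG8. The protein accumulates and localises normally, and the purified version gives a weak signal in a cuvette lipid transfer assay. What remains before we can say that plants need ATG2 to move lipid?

A cuvette signal like yours arises when ATG2 holds two membranes together and lipid passes between them. Weakening either step lowers the signal and could prevent complementation. Normal localisation does not separate the two, because binding one membrane may suffice for it.

Some human transfer mutants reportedly impair tethering as well. This comes from one brief in vitro observation without quantification, and it may not extend to plants, so test your own protein.

First, immobilise membranes on beads, add fluorescent liposomes and measure their capture across a dilution series of each purified protein. This is the deciding experiment. Concentrate on doses below the plateau, and include a sample without ATG2 to reveal background sticking.

Next, repeat the transfer measurement with identical lipids, vesicle sizes and partner proteins.

If capture is intact while transfer stays low, your plants support a requirement for transfer. If capture falls, conclude that the residues serve a function beyond targeting and leave both explanations open. More transgenic lines would not distinguish them.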